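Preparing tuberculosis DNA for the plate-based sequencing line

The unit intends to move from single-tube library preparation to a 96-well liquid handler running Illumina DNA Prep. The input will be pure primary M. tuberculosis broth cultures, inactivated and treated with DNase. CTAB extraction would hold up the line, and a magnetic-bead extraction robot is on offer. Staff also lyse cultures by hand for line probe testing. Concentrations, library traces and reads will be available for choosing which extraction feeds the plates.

Choose on mapped reads. A convenient extraction can pass every earlier check: NucleoMag Pathogen extracts give high yields, amplify and pass library checks, yet map poorly. Include GenoLyse as a candidate, because with the clean-up below it maps about as well as CTAB. The evidence is limited, so confirm this on the liquid handler.

1. Divide a few cultures between CTAB and each candidate, so that differences reflect extraction. Include a low-yield culture, as performance on these isn't established.
2. Leave out Xpert sample buffer. Heated extracts made with it fail library preparation, even when DNA is plentiful.
3. For GenoLyse, use heat-inactivated, washed, DNase-treated cells from 5 mL of culture. Follow the kit, lengthening the 95°C step to 10 minutes, and keep the lysate with its pellet until precipitation.
4. Centrifuge for 10 minutes at 21,000 × g. Combine 190 µL of supernatant, 19 µL of 3 M sodium acetate and 1 mL of cold 96–100% ethanol to precipitate the DNA.
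5. After an hour at −20°C, centrifuge for 10 minutes at 4°C. Wash with 70% ethanol to remove salt, dry, and redissolve in 20 µL of water.
6. Purify with one volume of AMPure XP beads. Do not trim steps to suit the plate format, because it isn't known which are dispensable. Extracts with low A260/230 ratios often sequence well after this clean-up.
7. Amplify the 615 bp pncA fragment from each extract to catch failure early. If no band appears, troubleshoot or change method.
8. Make libraries from the positive extracts with Illumina DNA Prep and 10 PCR cycles, and sequence them, since a band is no guarantee.
9. Compare the fraction of reads mapped and the mean depth divided by total reads, which allows for unequal read counts. Approve a candidate only if it is comparable to CTAB or better on both.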